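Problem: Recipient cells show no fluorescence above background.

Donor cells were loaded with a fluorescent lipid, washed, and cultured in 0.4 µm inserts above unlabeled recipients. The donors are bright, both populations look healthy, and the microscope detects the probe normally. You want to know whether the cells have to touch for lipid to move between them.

Test unfiltered conditioned medium beside the inserts before deciding, because the pores may hold back large vesicles or lipid droplets. Culture labeled, washed donors in dye-free medium for about 24 hours. Spin the medium at 300 × g for five minutes, keep any floating lipid, and check that it is cell-free. Apply it fresh and image recipients at 6 and 24 hours. Uptake above a final-wash control shows that contact is unnecessary. If inserts remain negative, a large carrier is plausible but unproven, so isolate and image the particles.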